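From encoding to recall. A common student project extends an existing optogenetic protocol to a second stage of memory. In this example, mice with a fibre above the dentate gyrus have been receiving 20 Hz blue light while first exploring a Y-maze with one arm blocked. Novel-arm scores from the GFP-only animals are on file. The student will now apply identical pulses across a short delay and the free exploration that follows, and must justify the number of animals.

The customary shortcut is to enter the archived control mean into a power calculation, but this assumes that light timing matters only to mice with an opsin. Illumination across the delay and test can erase novelty preference in GFP animals too, even where sample illumination left it intact. Both groups then score about 50%, whatever stimulation does to recall.

The student should instead anticipate controls at 50–55%. If stimulation abolishes preference, group size is approximately 16 × SD²/(control mean − 50)², for 80% power at two-sided 5%. With an assumed SD of 11, lowering the baseline from 65% to 55% raises the requirement from 9 mice to 78. At chance, no number suffices.

Support for this effect is modest, and distraction by the flashes is only its likely explanation. A preliminary run settles whether it affects a given rig. Tethered GFP mice with covered implants are tested without light, with sample light, and with delay-plus-test light. Clear preference in the last condition supplies the figures for the calculation. Its absence calls for a different design.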